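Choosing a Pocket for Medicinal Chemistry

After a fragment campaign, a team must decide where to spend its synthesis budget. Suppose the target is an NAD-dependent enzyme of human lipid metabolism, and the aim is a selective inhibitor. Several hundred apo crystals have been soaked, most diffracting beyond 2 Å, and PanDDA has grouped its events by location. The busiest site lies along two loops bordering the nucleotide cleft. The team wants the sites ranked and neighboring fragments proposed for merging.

A ranking by event count could award first place to a site where nothing binds. Without NAD, the cleft's loops may vary between crystals, and PanDDA flags such departures from average density whatever the resolution. Merging fragments built into that density would carry the error into synthesis.

First examine solvent-only crystals. Events on the same loops there indicate protein heterogeneity. Complete the ground-state model, including partly ordered termini, and rerun the analysis.

If the events persist, repeat the screen on crystals grown with saturating NAD, omitting substrates and inhibitors. Start at 5 mM, checking that free NAD in the drop exceeds 19 times Kd, which gives over 95% occupancy. Verify loop order after a mock soak, then pilot about 40 solvent-only crystals and some fragments, since the benefit is not established for every enzyme. Blocking the NAD pocket sacrifices little when selectivity is the aim.

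Only then rank sites by convincing ligands and choose overlapping poses to merge. Assay the resulting compounds, because binding does not establish inhibition.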